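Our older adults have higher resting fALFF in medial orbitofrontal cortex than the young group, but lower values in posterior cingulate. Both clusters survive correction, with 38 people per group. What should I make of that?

I'd provisionally believe the posterior cingulate decrease, which fits the aging literature, but suspect the orbitofrontal increase is an artifact. Surviving correction doesn't protect against systematic measurement differences between groups. I'd check these in order:

1. Look at signal dropout. Medial orbitofrontal cortex sits above the sinuses, so its spectrum can be dominated by noise. In smoothed data that noise can be slow, which could raise fALFF. This doesn't hold everywhere, so check whether voxels there with lower temporal SNR have higher fALFF. Overlay the cluster on each group's mean EPI, compare and adjust for temporal SNR, and rerun using only voxels with good signal in both groups.

2. If you z-scored the maps or divided by the global mean, rerun with raw fALFF. A widespread decline with age can make an unchanged region look elevated.

3. Account for atrophy, which puts more CSF into older adults' voxels. Add voxelwise gray matter fraction as a covariate for both clusters.

4. Compare head motion, since older adults usually move more. Covary mean framewise displacement and repeat in a motion-matched subset.

Because fALFF is a ratio, also plot each cluster's spectrum before bandpass filtering. A higher value can mean either more slow power or less fast power.

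If the increase survives, report it as an age difference in BOLD fluctuations, without calling it compensation. If it vanishes, report it as sensitive to data quality or processing. Even the cingulate effect could be partly vascular, so adjust for vascular reactivity if you have breath-hold data.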